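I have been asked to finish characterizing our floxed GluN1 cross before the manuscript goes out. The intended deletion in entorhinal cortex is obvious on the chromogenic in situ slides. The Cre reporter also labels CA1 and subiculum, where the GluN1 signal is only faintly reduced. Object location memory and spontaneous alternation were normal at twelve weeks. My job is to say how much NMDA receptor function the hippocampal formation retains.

I cannot get that from these slides. Cre has been active there, and a nonlinear stain can stay dark with perhaps half the neurons knocked out. The others might carry both tasks. That proportion is poorly established, so I need our own count. The reporter could overcount, because it needs one recombination and deletion needs two.

I will patch CA1 and subiculum separately in several twelve-week-old mutants and floxed littermates. I will collect spontaneous currents near −77 mV without magnesium, with 15 µM glycine and GABA receptors blocked. Slow events that survive 20 µM NBQX and vanish in 50 µM D-AP5 make a cell positive. Exclusively fast events that NBQX abolishes make it negative. Controls should be essentially all positive, and negatives must show clear, faster events before the drug.

For each area I will give the negative fraction, the mouse count and an exact binomial interval, allowing for cells that share a mouse. Averaging currents would hide the mixture I am looking for.

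Meanwhile, the draft should say that substantial mosaic loss of synaptic receptors is possible and untested.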